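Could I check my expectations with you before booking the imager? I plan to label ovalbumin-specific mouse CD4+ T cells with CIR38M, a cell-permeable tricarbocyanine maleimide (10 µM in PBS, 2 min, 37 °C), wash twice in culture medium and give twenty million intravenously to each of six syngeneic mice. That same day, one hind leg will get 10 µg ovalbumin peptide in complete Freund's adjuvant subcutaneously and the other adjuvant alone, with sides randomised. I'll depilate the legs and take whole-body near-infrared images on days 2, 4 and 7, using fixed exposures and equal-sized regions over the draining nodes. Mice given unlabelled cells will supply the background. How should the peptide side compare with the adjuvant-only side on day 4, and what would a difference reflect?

Let's imagine we got a misleading answer with clean controls. Unlabelled cells reveal autofluorescence, but cannot tell us whether dye still sits in living T cells. Could phagocytes carrying labelled debris light up an inflamed node? Some may, but both legs receive adjuvant, and covalent labelling plus washing limits free dye. Debris would need to favour the peptide side strongly, independently of T cell arrival, which is unlikely.

Could peptide reach the opposite node and erase our contrast? It would need to stimulate both sides similarly, whereas 10 µg held in an emulsion should strongly favour local drainage.

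Then we ask what brightness measures. Dividing cells share their dye between daughters, so division within a node adds no fluorescence. Signal rises when labelled cells arrive and stay, which is what antigen recognition promotes over these first days.

We should therefore expect the peptide-side node to be brighter on day 4 after background subtraction, with some signal on the adjuvant side from ordinary trafficking through an inflamed node. The paired difference would reflect antigen-dependent recruitment and retention of transferred cells, including label inherited by their progeny, though its size won't measure their expansion. We can book the imager.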